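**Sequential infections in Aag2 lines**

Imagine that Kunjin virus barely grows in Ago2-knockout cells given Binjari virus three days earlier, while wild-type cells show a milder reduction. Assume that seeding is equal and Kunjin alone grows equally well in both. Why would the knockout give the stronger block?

Binjari severely injures this RNAi-deficient line, more than halving viability by about day four. Injury probably explains some of the block, although resource competition remains possible.

1. Run microscopy and MTT on triplicate Binjari-only and uninfected wells of each line at challenge and harvest, because Kunjin-only controls miss the injury.
2. Require comparably healthy lines and similar intracellular Binjari loads before dismissing Ago2, since either imbalance confounds the comparison.
3. Otherwise, measure exclusion in wild-type cells, which tolerate Binjari better, and log Ago2's role as unsettled.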